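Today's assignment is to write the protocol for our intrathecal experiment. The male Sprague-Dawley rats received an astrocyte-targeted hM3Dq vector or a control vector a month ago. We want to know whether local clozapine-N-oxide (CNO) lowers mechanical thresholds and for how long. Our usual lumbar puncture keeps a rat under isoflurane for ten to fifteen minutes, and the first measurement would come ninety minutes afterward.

My first thought was that ninety minutes allows plenty of recovery. But the critical period comes earlier, as the astrocytes switch on. Low-threshold Aβ traffic from walking and contact apparently steers nociceptive synapses toward potentiation, and its absence steers them toward depression. With our puncture routine, I should predict roughly unchanged thresholds that day and the following days. I should not predict analgesia merely because synapses weaken.

So I need catheters implanted several days ahead. I will infuse habituated, conscious rats, release them at once, handle them all alike, and film at least the next fifteen minutes. Both vector groups get CNO. Measurements go at 1.5, 4.5, 24 and 48 hours, and my effect is the mean change from baseline in hM3Dq rats minus that in controls. If it works, I expect a drop that resolves in about two days.

This behavior is not established for intrathecal delivery, so I will pilot it beside awake intraperitoneal dosing at 3 mg/kg. I cannot assume a quicker puncture or lighter anesthesia is safe either.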